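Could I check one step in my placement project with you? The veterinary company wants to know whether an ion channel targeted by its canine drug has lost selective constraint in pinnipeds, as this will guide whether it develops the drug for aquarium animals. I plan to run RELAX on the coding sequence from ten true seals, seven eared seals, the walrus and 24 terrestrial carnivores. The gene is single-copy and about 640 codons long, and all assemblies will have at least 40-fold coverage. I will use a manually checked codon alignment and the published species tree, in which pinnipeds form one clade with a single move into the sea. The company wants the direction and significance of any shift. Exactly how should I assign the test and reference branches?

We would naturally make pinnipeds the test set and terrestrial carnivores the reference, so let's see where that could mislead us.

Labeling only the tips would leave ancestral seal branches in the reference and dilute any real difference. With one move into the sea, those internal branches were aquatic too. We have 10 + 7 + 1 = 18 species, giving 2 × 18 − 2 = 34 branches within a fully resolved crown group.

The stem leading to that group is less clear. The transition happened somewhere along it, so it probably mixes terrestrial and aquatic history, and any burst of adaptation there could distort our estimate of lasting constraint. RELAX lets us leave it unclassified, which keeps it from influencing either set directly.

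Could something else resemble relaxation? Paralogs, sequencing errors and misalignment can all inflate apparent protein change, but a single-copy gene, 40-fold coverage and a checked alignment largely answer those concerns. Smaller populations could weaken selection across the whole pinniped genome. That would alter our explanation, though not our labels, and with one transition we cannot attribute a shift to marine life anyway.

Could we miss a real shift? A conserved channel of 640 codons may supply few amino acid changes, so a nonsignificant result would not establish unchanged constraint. Would pooling buy us power, then? Only if the lineages shifted the same way. RELAX fits one K to the entire test set, and sharing a habitat doesn't oblige ten true seals and seven eared seals to share a selective history. Opposite shifts could cancel, or one family could make the whole clade look intensified while the other had relaxed. A small p-value wouldn't warn us.

So let's define two test sets in advance, one containing the true seal tips and internal branches, and the other containing those of the eared seals. We run each against an identical, explicitly labeled reference of terrestrial tips and ancestors. Every pinniped branch outside the family being tested stays unclassified, as does the stem. The walrus offers only one branch, so we should tell the company that its status remains unresolved.

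We correct for the two tests and compare the K estimates and their intervals, reading below one as relaxation and above one as intensification. Agreement would justify a pooled run as a summary, whereas conflict means advising by family. We can trust these labels, but we can't foresee either direction, and a weak signal may leave one family undecided.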